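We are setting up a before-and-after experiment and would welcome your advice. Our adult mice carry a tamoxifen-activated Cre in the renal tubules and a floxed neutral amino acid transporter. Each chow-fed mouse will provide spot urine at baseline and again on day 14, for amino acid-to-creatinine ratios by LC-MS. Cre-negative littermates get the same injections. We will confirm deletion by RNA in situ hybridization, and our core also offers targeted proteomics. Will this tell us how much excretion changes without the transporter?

Your second sample may come from a kidney that still has most of its cortical transporter. Whichever drug activates Cre, existing protein can survive for weeks in tubular cells, and neither paired sampling nor RNA staining will reveal it.

Extend urine sampling to about day 35, keeping a later date available. Consider a short repeat induction near day 28, using your established tamoxifen dose. That timing is extrapolated from limited doxycycline work, and the benefit of redosing is unproven.

Have the core quantify transporter-specific peptides in satellite mice at weeks two, four and five. Submit cortical and medullary membranes as separate samples, since mixing them can disguise slower cortical clearance. Compute fractional loss as 1 − (knockout abundance/control abundance) after normalization. Schedule the endpoint for roughly 90% loss in cortex, and verify it in the main animals.

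For the final week, divide each genotype between isocaloric 18% and 40% casein, with induction ages matched. The heavier load can expose losses that reserve capacity normally prevents. Standardize feeding and sampling times, and compare complete amino acid profiles against controls eating the same diet.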